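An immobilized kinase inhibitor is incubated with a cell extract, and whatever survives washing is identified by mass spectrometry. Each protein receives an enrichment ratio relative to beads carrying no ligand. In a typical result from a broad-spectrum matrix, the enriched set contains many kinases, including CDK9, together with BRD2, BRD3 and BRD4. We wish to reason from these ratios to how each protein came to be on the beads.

Signal above background is ligand-bound protein plus partner-carried protein. CDK9 binds such beads itself, so its presence cannot separate these terms. Carriage through BRD4's CDK9-recruiting motif predicts BRD4 alone, because BRD2 and BRD3 lack that motif. Binding through their shared bromodomains predicts all three, the pattern seen with diverse inhibitors, including VI16743. It follows that all three should be labeled putative direct binders, even without an obvious acetyl-lysine mimic. Enrichment is not proof, so check that a BET bromodomain inhibitor displaces them while selective displacement of CDK9 leaves them bound.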